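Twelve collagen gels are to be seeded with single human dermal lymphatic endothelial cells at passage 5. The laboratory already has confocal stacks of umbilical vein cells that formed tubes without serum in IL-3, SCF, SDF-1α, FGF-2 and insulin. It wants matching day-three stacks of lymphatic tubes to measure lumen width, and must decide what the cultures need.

A day-three image records what formed minus what regressed. With these factors alone, lymphatic cells mostly leave cords that apparently disassemble. If regression is responsible, which remains unproven, it must be opposed throughout assembly.

Therefore, supplement the factors from the first feed. Raise cyclic AMP with 10 µM forskolin plus 100 µM IBMX, inhibit p38 with 10 µM SB239063, and inhibit HDAC6 with 10 µM tubacin. Renew everything at 48 hours. Hollow, branching networks should follow within 48–72 hours without VEGF-C. Because the evidence is largely visual, keep factors-only gels for comparison.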